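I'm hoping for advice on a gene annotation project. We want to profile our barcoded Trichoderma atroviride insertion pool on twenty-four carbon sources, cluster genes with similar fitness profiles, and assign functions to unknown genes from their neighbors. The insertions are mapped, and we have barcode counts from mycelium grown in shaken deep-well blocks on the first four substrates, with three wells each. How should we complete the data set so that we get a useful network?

Your network depends most on whether each fitness score is repeatable, so correlate your replicate wells now. Values near 0.1 would be unsurprising for liquid mycelium, and clustering such scores will connect genes by accident. Hyphae do not disperse and remix, which may let random early differences govern the harvest. I would collect the whole panel from new conidia on agar, where you can plan on something like 0.6.

Start by reviving the pool on rich agar fortified with amino acids, nucleobases and vitamins. From one fresh conidial suspension, take a time-zero reference and inoculate three replicates of minimal agar per substrate, using 1% for sugars. Include 1% glucose in every batch. Allow about 84 hours at 28 °C for new conidia to mature, then gather and mix each replicate's spores, extract DNA and sequence.

Restrict the analysis to insertions within the central 90% of coding regions. Demand three reads per barcode and twenty per gene, added across the samples in each comparison. Barcode fitness is log2(final relative abundance / reference relative abundance), and gene fitness is the average of those values.

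Admit a gene to the network when, on at least one substrate, fitness falls below −1.5 and fitness over its standard error falls below −3 against both time zero and glucose. Cluster the glucose-relative scores. Otherwise, poor sporulators will form a convincing module unrelated to carbon use. Expect many genes to lack scores, and verify key assignments with individual mutants, starting with genes supported by multiple insertions.

Try your first four substrates this way before committing to the rest. The case for plates is still thin, and shared references or sporulation effects can inflate correlations, so examine replicate agreement and whether known pathway mutants drop on the appropriate substrates. Leave out any substrate that prevents sporulation, since this assay cannot score it.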